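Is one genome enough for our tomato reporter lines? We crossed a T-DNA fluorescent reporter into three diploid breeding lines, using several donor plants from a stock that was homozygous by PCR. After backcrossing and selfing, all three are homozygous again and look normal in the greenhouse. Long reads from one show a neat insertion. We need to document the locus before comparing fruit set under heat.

Most people would run junction PCR on the other two and accept matching bands. However, those bands can be identical with or without a large rearrangement beside the T-DNA. Your donors may have carried different versions, and ordinary greenhouse conditions could hide the consequences.

Sequence all three with long reads, from the generation going into the heat, and record each donor. Assemble each locus on its own. Plot coverage relative to the genome-wide median for several hundred kilobases in both directions. Normal sequence sits near 1, heterozygous duplications near 1.5 and homozygous duplications near 2. Use split reads to define any breakpoints, then screen individual plants, including the donor stock, by PCR across them.

Also grow that stock under heat and watch for distinct classes. Check whether fruit set segregates with any variant, and confirm key differences using an independent reporter insertion.

This caution rests on one Arabidopsis locus, so the frequency in tomato is unknown. For now, list your two unsequenced lines as having undetermined flanking structure.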